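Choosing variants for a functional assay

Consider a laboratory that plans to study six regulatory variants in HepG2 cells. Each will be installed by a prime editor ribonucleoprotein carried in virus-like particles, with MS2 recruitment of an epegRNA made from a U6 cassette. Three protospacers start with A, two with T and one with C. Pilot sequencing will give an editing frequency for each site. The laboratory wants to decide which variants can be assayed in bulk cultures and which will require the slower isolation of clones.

An editing frequency describes a particular guide as well as a site. Conventional U6 design would give all six spacers an additional 5′ G, usually unmatched in the target. In this delivery system, such a G depresses editing by a factor of about three to five at some targets. A variant suitable for bulk analysis could thus be assigned to weeks of needless cloning. The factor is based on very few sites and is not uniform, so the pilot cannot be corrected afterward by multiplication.

The starting design at each site should be the 20 nucleotides immediately upstream of the PAM, with no addition. Where the penalty occurs, native spacers beginning with A or T outperform their extended forms. Whether those beginning with C do as well is not established, which makes direct comparison especially useful for the sixth variant.

For each site, a second spacer is made by substituting G at position 1 while preserving the other 19 bases. Limited evidence indicates that this works about as well as the native form. The software output, overhangs and vector are checked for an unintended G, and a deliberately extended guide is included for reference.

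The three preparations are produced and concentrated together under identical conditions. Cells receive matched volumes across a replicated dose series, and DNA is collected after 72 hours. Designs are compared at subsaturating doses using this quantity:

Editing frequency = correctly edited reads without indels / aligned reads.

Where every design is weak, separate recipient wells are transfected with guide plasmid or editor plasmid 24 hours before particle treatment and compared with particles alone. Rescue confined to the guide identifies guide supply as limiting, without separating loading, delivery and lifetime.

The laboratory should select the better 20-nucleotide guide at each site, accepting an extended guide only when its lead exceeds replicate scatter. It should then assign variants to bulk or clonal analysis using the selected guides' frequencies.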